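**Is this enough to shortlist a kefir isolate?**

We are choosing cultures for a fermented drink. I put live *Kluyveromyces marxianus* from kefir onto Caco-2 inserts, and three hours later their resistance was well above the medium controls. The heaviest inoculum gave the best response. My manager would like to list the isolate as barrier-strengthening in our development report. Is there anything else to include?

Your yeast were still on the cells during measurement. Live yeast can raise Caco-2 resistance nonspecifically for roughly six hours, possibly by accumulating there, even while junctions loosen. Few species have been examined, so run a harmless comparison yeast too.

Base the claim on permeability instead. Add 1 mg/mL Lucifer Yellow apically with the isolate, and read basal fluorescence initially and hourly for at least seven hours. Calculate 100 × treated increase / control increase. Values reliably under 100 support strengthening, whereas values over 100 indicate leakage. Save resistance testing for sterile-filtered supernatant.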